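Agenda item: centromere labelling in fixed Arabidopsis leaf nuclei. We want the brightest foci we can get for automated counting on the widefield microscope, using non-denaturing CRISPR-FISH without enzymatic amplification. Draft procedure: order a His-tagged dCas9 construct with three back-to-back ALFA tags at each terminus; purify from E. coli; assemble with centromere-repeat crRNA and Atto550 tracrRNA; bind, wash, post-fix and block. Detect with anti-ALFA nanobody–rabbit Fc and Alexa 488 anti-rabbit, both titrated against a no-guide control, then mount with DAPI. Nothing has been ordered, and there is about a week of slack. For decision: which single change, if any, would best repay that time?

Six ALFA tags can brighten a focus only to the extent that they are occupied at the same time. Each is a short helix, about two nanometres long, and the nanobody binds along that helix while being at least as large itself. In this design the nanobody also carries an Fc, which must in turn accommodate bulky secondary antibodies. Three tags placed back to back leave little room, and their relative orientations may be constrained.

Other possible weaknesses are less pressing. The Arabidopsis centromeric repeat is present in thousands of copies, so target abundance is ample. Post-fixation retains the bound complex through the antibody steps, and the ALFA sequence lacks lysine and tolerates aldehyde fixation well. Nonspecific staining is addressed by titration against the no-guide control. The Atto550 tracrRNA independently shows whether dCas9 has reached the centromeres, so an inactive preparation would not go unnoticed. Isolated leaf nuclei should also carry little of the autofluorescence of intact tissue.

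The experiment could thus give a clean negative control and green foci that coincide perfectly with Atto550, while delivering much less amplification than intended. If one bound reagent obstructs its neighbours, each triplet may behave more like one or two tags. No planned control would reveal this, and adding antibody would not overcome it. The tag array is therefore the part to reconsider, particularly as it is fixed once the gene is ordered. Spacers might relieve crowding, while a longer array might offer more usable sites despite it, at some risk to dCas9. Geometry alone cannot say which would pay.

The guidance here is empirical and rests on limited work with an abundant plant centromere repeat. With this two-layer detection, three adjacent tags can be no brighter than one, but six at each terminus can give about twice the signal of three at each. Five-residue linkers bring no measurable gain by themselves, and the value of longer ones is unknown. Twelve tags at each terminus can label more weakly with more background, possibly because the protein is impaired.

The change to make is to order six ALFA tags at each terminus, with five-residue glycine–serine linkers to match the layout known to work, and keep the staining as drafted. On the first slides, bright Atto550 foci coinciding with the green ones, over low nuclear background, would confirm that the longer protein still binds well.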